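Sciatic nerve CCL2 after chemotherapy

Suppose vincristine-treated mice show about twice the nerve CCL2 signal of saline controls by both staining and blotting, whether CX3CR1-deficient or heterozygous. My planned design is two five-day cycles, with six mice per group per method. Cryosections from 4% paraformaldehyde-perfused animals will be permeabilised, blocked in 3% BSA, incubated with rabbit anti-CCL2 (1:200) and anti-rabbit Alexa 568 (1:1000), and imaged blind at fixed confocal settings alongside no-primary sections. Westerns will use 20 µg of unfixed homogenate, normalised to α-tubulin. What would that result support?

The first consideration is whether the signal is really CCL2. Injured nerve can accumulate mouse IgG and macrophages, which bring autofluorescence and Fc receptors that BSA does not specifically block. No-primary sections from treated animals would reveal autofluorescence and secondary binding, although not off-target binding by the primary. The blot supplies a different check, because denaturation removes Fc receptor binding and electrophoresis separates CCL2 from most other proteins. To mislead in both methods, an unrelated protein would have to be recognised in fixed and denatured form, migrate like CCL2 and double after vincristine. With a discrete band of appropriate size, allowing for glycosylation, that is unlikely. CCL2-null nerve would be the definitive check, but nothing here makes it a prerequisite.

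The loading control also deserves thought, since vincristine targets tubulin and can damage axons. However, α-tubulin would have to halve per 20 µg of protein to create the whole increase. Depolymerised tubulin remains in a whole homogenate, a loss that large would be evident in the raw bands, and it would not explain the matching increase in staining.

The result would therefore support a roughly twofold rise in sciatic nerve CCL2 protein signal after two vincristine cycles, with no requirement for CX3CR1 at that time point. Similar increases in deficient and heterozygous mice argue against a large genotype effect, while leaving room for a modest or earlier one. They would not identify the producing cells or show that CCL2 causes monocyte recruitment or pain.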